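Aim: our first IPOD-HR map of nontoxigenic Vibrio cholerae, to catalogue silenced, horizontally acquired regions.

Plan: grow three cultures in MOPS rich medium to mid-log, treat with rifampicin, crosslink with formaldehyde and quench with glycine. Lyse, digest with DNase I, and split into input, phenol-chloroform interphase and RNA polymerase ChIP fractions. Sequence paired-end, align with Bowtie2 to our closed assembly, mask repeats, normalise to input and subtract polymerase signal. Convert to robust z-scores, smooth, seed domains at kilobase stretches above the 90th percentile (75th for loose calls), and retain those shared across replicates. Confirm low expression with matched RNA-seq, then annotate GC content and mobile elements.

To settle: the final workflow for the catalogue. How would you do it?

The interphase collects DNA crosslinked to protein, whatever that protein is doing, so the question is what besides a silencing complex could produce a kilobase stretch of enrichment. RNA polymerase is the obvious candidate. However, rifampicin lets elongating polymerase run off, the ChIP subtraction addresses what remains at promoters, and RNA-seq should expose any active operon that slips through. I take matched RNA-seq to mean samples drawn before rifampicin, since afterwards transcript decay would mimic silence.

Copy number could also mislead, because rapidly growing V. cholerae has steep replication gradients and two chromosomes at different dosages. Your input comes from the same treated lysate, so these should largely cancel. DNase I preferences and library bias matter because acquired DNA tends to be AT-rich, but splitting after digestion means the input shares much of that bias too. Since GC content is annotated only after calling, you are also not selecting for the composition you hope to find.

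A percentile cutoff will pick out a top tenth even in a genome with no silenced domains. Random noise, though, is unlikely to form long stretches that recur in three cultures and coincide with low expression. So the calls should be real, but would they include the regions you want? So far I have assumed that every kind of crosslinked complex reaches the interphase. Your checks examine only regions that score high, so they cannot test that assumption in a species you have not mapped before.

General principles do not say which complexes, if any, go missing. Limited experimental evidence from IPOD-HR in V. cholerae indicates that AT-rich, horizontally acquired regions are often depleted from the interphase and form long troughs. These overlap H-NS binding extensively, though the cause of depletion is unsettled. The enriched domains are also silent, but lean towards higher GC content and metabolic genes. You could thus obtain a reproducible, convincingly quiet catalogue that lacks many acquired islands, however far you lowered the cutoff.

I would call domains of both signs, repeating the kilobase seeding on the inverted track with freshly computed 90th and 75th percentiles. Accept a trough only if it is already present in well-mapped sequence before polymerase subtraction, so that neither a masked gap nor an overcorrected active gene qualifies. Then apply your replicate, RNA-seq, GC and mobile-element analysis to each class separately, treating the negative domains as the leading candidates for H-NS-silenced acquired DNA.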